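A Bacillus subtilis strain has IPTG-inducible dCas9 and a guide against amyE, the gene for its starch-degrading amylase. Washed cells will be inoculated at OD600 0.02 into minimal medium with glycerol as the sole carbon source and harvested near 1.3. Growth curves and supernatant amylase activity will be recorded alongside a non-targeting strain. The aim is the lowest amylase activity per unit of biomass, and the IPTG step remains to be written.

Amylase in the supernatant is the sum of what every cell has secreted since inoculation, less whatever has decayed. The harvest reading thus depends on how long cells went unrepressed and on which cells multiplied.

The second factor matters when the silenced gene is needed to consume the only carbon source. Poorly repressed cells then have a growth advantage, which may explain why induction at inoculation can give a weaker phenotype than induction in early exponential phase. That would deserve attention if these cultures were living on starch.

They are living on glycerol, whose use does not require AmyE. Strongly and weakly repressed cells should multiply alike, leaving only the first factor. Any delay simply adds amylase to the medium.

Add IPTG at inoculation, as usual. Repression then acts over log2(1.3/0.02), or about six, doublings. At harvest, divide blank-corrected activity by OD for each strain, and calculate knockdown as one minus the ratio of the targeting value to the induced non-targeting value. Use the growth curves to confirm that both were harvested at the same stage.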